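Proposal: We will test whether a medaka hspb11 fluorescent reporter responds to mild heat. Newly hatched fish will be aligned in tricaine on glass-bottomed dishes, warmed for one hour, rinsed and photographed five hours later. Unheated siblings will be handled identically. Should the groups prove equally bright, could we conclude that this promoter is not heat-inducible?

Review: Both groups are held by a means that acts on their physiology, yet the conclusion concerns normal animals. Whatever gives access to a living process can also alter it, and matched controls conceal the change. A pipette left attached to a cell, for instance, slows the calcium spread under study, probably by continually supplying a calcium-binding compound.

Here access comes through an anesthetic, which stills the muscle being observed. In zebrafish embryos, mild heat appears to induce the hspb11 reporter through increased muscle activity, and tricaine during the heating hour alone abolishes the response. Medaka may differ, but equal brightness could lead you to dismiss a responsive promoter.

Please cross heat and no heat with tricaine and none, using 20–30 fish per group, and divide each heated mean by its matching control. If tricaine blocks induction, only the unanesthetized ratio should clearly exceed one. Confirm that warming makes those fish move more, and immobilize them only for the photographs.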